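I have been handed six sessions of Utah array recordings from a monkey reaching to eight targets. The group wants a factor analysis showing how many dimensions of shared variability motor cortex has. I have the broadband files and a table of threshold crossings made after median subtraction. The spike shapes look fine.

My factors will come from count covariances. Background voltage surviving the median could trigger electrodes together and become a spurious dimension, however good the shapes look. I'll first compare coincidences within ±0.5 ms with chance, roughly rate × 1 ms.

If there is widespread excess, I need new counts. I'll whiten the filtered, median-subtracted voltages with W = (C + εI)^(−1/2), where C is their channel covariance and ε is small. Then I'll mark events beyond 3σ, re-estimate C from the unwhitened voltages without them, whiten everything afresh and detect near −6σ. Factoring waits until I've rechecked coincidences and rates.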